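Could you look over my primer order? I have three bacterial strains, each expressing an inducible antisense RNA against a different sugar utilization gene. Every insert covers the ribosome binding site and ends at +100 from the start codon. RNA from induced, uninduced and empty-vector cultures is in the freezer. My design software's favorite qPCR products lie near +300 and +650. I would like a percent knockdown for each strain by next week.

Add one more pair per gene before you order. Both suggested products lie in RNA that can persist after the antisense-bound portion is cut, so they could agree perfectly and still miss strong silencing.

Your main assay should have one primer within the covered stretch, near +10 to +30, and its partner beyond it, near +160 to +200. That product reports whether the binding site is intact. The antisense and plasmid lack the second primer's site, so neither amplifies exponentially. Keep the +300 product to see how far any loss reaches.

Treat the RNA with DNase and make cDNA with random primers. Subtract reference Ct from target Ct, then subtract the uninduced difference from the induced one to get ΔΔCt. Percent knockdown is 100 × (1 − 2^(−ΔΔCt)). Never average the positions.

Verify that the boundary pair gives essentially nothing from plasmid free of chromosomal DNA and ignores inducer in your empty-vector samples. Labs differ on whether downstream RNA survives, and your organism may destroy the whole message, so compare positions for each gene.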